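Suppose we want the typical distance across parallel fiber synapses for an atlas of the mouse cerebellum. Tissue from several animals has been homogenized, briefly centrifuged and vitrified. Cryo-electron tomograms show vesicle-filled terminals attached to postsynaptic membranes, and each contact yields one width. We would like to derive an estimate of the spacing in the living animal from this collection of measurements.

These contacts arise when shearing tears a synapse from its dendrite. The postsynaptic membrane either closes into a compartment or remains an open patch. Adhesion can hold both together, with the density preserved, without holding them at equal separation.

Let w be the native width. Sealed contacts average approximately w, and open ones average w + d. With an open fraction f, the overall mean is

(1 − f)w + f(w + d) = w + fd.

Simple averaging therefore carries a bias fd, however many contacts we collect. For w near 30 nm, d can approach 10 nm.

To remove that term, follow each postsynaptic membrane through the volume and assign it to sealed, open or uncertain. Within each preparation, estimate w from the sealed contacts alone, and d as the open mean minus the sealed mean. Report uncertain contacts apart.

The premises have only narrow support, from hippocampus. Check that d repeats between cerebellar preparations, and that the sealed mean matches intact parallel fiber synapses measured with the same landmarks, before entering it in the atlas.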